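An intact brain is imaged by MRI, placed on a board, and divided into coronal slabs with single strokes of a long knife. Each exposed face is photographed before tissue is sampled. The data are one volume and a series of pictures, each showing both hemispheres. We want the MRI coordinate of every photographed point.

A photographed point x lies on the knife's surface, so its MRI position follows from undoing whatever movement occurred after scanning. The fissure changes width, and the hemispheres apparently shear front to back. There are thus two movements to undo, and one flat cut becomes two surfaces at different depths. A single gently curved sheet cannot follow the step between them.

Hence we estimate T_left and T_right separately, each within its own 3D hemisphere mask, minimizing distances between MIND descriptors, which encode each pixel's similarity to its neighbors. Rigid, affine, and in-plane fits come first.

Each half also bends, and no in-plane movement can retrieve anatomy from another depth. We therefore finish by jointly optimizing all three displacement components at roughly 32 control points, with Gaussian interpolation and room for about 6.5 mm through the plane.

Because the callosum is continuous, the mappings must join:

T(x) = w(x)T_left(x) + (1 − w(x))T_right(x).

A plausible, untested w drops smoothly from one to zero across the midline. Shear is inferred and blending is supported visually, so verify accuracy with independent landmarks.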